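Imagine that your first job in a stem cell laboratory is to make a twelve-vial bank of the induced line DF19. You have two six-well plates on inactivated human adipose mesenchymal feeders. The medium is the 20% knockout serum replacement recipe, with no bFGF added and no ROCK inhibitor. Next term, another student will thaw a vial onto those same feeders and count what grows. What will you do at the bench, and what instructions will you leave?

Take the cells all the way down to a single-cell suspension with Accutase before you freeze them. That is the choice I most want you to remember. Your instinct will be to use collagenase and a scraper, because you've heard that these cells die when they're alone. But in this culture system, scraped clumps give you fewer colonies out of the freezer.

Why? We don't know yet. Perhaps you get more starting units from a well and the cryoprotectant reaches them more evenly. Perhaps the scraper simply injures cells. You get the benefit without having to settle that argument.

So let's go through the job in order. First, make sure the plates really have been growing without added bFGF. Second, check pluripotency markers and get a karyotype. Take that seriously with DF19, which can pick up trisomy 12 over long periods on these feeders, with or without the growth factor. Third, apply Accutase, following the manufacturer's protocol. Fourth, collect the cells into freezing medium and freeze them, one well to one vial.

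Now for the instructions you leave. Tell the next student to thaw onto inactivated mesenchymal feeders and to add no bFGF for the entire twelve-day recovery. Underline it, because anyone looking at a sparse plate wants to help, and the usual help is four nanograms per millilitre. As the dose climbs to that level, the number of colonies goes down.

They should count undifferentiated, alkaline phosphatase-positive colonies in a spare well by day twelve, while the colonies are still distinct, and repeat the markers and karyotype on the cells they keep. Tell them also that DF19 comes back less readily than H1 or H9, so a neighbour's fuller plate is no reason to change the medium.

Then write on the box: "Accutase single cells. Thaw on mesenchymal feeders. Do not add bFGF."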